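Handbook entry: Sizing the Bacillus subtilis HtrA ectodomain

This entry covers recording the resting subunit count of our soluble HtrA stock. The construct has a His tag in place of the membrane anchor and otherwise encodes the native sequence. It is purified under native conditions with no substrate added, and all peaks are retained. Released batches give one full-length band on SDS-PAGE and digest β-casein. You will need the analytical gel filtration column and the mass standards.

Subunit counts can be inflated when an HtrA's catalytic serine has been replaced with alanine, and such variants need a wild-type control. This stock is already intact, active wild type, so size it directly.

1. Calibrate the column in running buffer, because mass estimates depend on the standards.
2. Inject 10, 50 and 200 µM samples, because self-association shows up as earlier elution at higher concentration.
3. Check pH values from about 6 to 9, because some HtrA complexes come apart in acid.
4. If several peaks appear, rerun each one to learn whether they interconvert.
5. Take the ratio of apparent to calculated mass. Read a value near 1.2 as consistent with a monomer, because flexible proteins run large. Use light scattering if the ratio is unclear.
6. Record the result as the resting state of the soluble ectodomain, since anchored or substrate-bound enzyme could differ. A monomer is plausible for a Gram-positive HtrA and is no reason to reject the batch. No additional construct is needed.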